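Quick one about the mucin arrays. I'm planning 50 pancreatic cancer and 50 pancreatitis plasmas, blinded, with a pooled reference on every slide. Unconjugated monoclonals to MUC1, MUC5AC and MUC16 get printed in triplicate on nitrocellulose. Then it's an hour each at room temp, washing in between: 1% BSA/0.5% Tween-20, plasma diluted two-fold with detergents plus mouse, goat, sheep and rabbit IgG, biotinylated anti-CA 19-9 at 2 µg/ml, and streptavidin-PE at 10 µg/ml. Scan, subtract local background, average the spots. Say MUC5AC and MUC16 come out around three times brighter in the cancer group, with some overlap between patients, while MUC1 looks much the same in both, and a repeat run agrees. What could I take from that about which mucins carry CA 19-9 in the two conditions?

My first thought is whether the detection antibody or streptavidin-PE could stick to the printed antibodies, since local background subtraction wouldn't remove that. At roughly 13 nM and 30 nM, though, these reagents would add about the same signal for every patient, shrinking a ratio rather than creating one. Mouse monoclonals shouldn't carry CA 19-9 themselves, and the added IgGs should absorb most bridging antibodies in plasma. Sticking therefore won't explain MUC5AC or MUC16, and it would matter for MUC1 only if those spots were dim.

Next I wonder whether anything runs out or fills up. A spot holds roughly a femtomole of antibody. Mucin at perhaps 10–100 pM in 10 µl supplies 0.1–1 fmol, and only a fraction of such large molecules will reach the spot in an hour. The detection reagents, at over 100 fmol each, are in ample excess. I'd expect signal generally to follow concentration, although bulky mucins could crowd a spot in the richest samples. That would again compress differences, and a plasma dilution series would show whether it affects MUC1.

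Then I ask what brightness measures. It reflects the amount of mucin captured multiplied by the accessible CA 19-9 on each molecule. Three times as much mucin would look just like the same amount with three times the glycan, so this limits what I can say about mechanism.

I'd conclude that material captured as MUC5AC and MUC16 carries CA 19-9, with about three times more of that signal in cancer plasma, though the overlap prevents clean classification of individuals. MUC1-associated CA 19-9 doesn't distinguish the groups in this assay, and I'd call MUC1 a carrier in both provided its spots exceed those on a buffer-only array. I wouldn't rank the mucins by brightness, because their capture antibodies differ, or claim altered glycosylation without also measuring the core proteins.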